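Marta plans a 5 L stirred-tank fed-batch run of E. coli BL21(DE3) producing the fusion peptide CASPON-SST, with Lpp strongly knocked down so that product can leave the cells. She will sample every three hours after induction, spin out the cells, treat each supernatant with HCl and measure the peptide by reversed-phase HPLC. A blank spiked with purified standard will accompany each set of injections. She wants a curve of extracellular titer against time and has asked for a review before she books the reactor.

Each point on Marta's curve will come from peptide that has made it through acid treatment and appeared as a peak. In stirred-tank cultures with strong Lpp knockdown, that route often misses nearly all extracellular CASPON-SST, even when a gel shows clear bands. The peptide is probably enclosed in acid-resistant outer membrane vesicles, although it could be precipitating or sticking to other material during preparation. Her spiked blank will show that the instrument works, but says nothing about recovery of peptide made by the cells. She could get a flat curve from a productive run.

The curve should therefore come from SDS-PAGE, starting with this run.

1. Pellet the cells at each time point and set aside supernatant that has been neither acidified nor filtered.
2. Heat it in SDS sample buffer. Run several dilutions on a 10–20% Tricine gel beside a dilution series of purified peptide.
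3. Include supernatant from a knockdown culture of the same age without product induction. If that lane has a strong band at the product's position, confirm the identity of the sample band before quantifying it.
4. Stain with Coomassie and measure only the intact peptide band, using lanes within the standards' linear range.
5. Divide the micrograms in the band by the microliters of original supernatant loaded. This gives the estimated titer in g/L.

She should also run HPLC on the same early, middle and late samples. If it reads low, she should load the HPLC-prepared portion beside the untreated one, with equal amounts of original supernatant in each lane. A lost band points to sample preparation. A surviving band with no matching peak needs its identity confirmed before she blames the chromatography.

Marta can book the reactor with these changes. She should plot the gel titers and move to HPLC only once it matches them on her reactor samples, repeating the comparison after any change in medium, scale or knockdown strength.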